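A hasty reader of a brain map may take a blank patch for inactive cortex. When EEG equipment darkens part of a functional MRI image, however, software can discard the dim area as lying outside the brain. The group map keeps only locations retained in everyone, so one participant can delete a region for all.

Likewise, a protein database search usually allows two uncut sites per peptide. Brief, hot digestion can leave many peptides with more, and their sequences are never scored. Both methods define an acceptable case in advance, and give no warning when real cases fall outside the definition.

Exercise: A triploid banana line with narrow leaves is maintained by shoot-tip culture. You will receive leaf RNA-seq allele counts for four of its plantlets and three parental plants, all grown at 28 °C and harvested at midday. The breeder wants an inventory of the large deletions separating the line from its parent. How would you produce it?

Solution: Four samples must somehow yield one inventory, and it is tempting to accept only what they share. That would build in an assumption of uniformity and exclude every exception. A plantlet retaining an allele would act like the participant with the dark image, while the rejected deletions, like the unscored peptides, would leave no trace. The inventory would be too short.

Unlike the dark image, however, the dissenting plantlet needs no correction. Cultured plantlets really can be chimeric or carry different deletions, and consensus can remove even the line's most frequent one.

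Start from sites heterozygous in all parental plants, with depth above 10 and over five reads per allele. Plot each plantlet's losses separately, accepting partial loss and letting neighbouring genes corroborate one another. Keep both shared and sample-specific regions, and demand unanimity only for point markers. Finally, test two sites per region in genomic DNA from the parent and dozens of plantlets, sampling roots, rhizomes and leaves.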